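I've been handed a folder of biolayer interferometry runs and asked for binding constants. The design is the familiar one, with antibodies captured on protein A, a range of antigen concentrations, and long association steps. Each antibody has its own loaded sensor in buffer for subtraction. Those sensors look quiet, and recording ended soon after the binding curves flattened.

Quiet references only tell me that free antibody stays attached. Some antibodies let go faster with antigen bound, so a flat stretch could be continued binding cancelled by shedding, and subtraction would miss it.

For each pair, I need a run of up to two hours at the top concentration, with matched loading and controls for buffer, irrelevant protein and irrelevant antibody. An antigen-specific raw decline steeper than the reference's signals release, even without crossing it. I'll remeasure affected antibodies covalently attached, and check the others against that format before quoting constants.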